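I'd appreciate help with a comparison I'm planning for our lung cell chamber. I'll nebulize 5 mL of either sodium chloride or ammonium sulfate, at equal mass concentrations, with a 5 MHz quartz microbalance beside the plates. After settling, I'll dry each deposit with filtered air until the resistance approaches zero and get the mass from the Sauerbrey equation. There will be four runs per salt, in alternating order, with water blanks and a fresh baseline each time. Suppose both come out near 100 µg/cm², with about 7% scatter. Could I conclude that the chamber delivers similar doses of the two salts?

The obvious reading is that the doses match. What could undo it is that salts dry into separate crystals, whereas the Sauerbrey equation assumes a thin, rigid, even film. If one salt stayed wet or sat loosely on the quartz, equal frequency shifts could hide unequal masses.

Your drying endpoint addresses that, because wet or poorly coupled material dissipates energy and keeps the resistance up. The load is also small: 100 µg/cm² corresponds to an average thickness of roughly half a micrometre for either salt, and a shift of about 5.7 kHz. That is around 0.1% of the resonant frequency, comfortably within the Sauerbrey range. Crystals grown from droplets on the surface generally adhere well, and a settling mist scatters so many across the electrode that their graininess averages out.

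The obvious reading holds, so you can conclude that the chamber delivers similar mass doses, about 100 µg/cm² of each salt. With four runs each and 7% scatter, the 95% confidence interval on their difference is roughly ±12%.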